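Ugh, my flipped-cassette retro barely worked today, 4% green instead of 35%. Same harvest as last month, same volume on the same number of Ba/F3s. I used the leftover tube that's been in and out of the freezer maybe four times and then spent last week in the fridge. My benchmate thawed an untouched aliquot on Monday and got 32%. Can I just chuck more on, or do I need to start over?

Retire that tube, but you only need to start over if there are no untouched aliquots left. Retrovirus loses titer with each thaw and over days in the fridge, and your benchmate's 32% says the frozen stock is fine. Thaw a fresh one and use your usual volume on fresh Ba/F3s.

Chucking more on would take roughly ten times the volume to get back to 35%, which probably means a lot of spent medium on your cells. If that tube is all you have, spin it on at about 1,000 × g for 60 to 90 minutes at 32°C with 4 to 8 µg/mL polybrene, keeping the IL-3 topped up. Or, if you just need a stable line, grow up today's cells and sort the green 4%, which will mostly carry single integrations. For a library, redo the infection, since you'll have lost coverage.

Next batch, freeze single-use aliquots at −80°C, thaw them quickly just before use, and only trust fridge leftovers for a day or two.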